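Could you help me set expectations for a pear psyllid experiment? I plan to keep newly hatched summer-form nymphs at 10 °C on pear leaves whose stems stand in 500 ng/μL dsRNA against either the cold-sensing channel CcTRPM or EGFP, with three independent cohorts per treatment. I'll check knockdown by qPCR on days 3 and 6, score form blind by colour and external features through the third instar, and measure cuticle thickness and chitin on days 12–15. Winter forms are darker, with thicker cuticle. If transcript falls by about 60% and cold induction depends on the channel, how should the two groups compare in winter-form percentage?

At 10 °C, the EGFP group shows how strongly cold induces the winter form in nymphs that are also feeding on dsRNA. Both groups share the temperature, cut leaves and dsRNA concentration, so the effects of these conditions should largely cancel. The remaining question is whether anything specific to CcTRPM knockdown could hide or imitate a change in form.

One possibility is timing. Nymphs sense cold from the outset, whereas dsRNA must travel through the leaf, be ingested and deplete the transcript before existing channel protein declines. To erase the difference, most nymphs would have to commit irreversibly during that lag. However, a seasonal switch generally integrates exposure over days, and early development is slow at 10 °C. If knockdown is evident by day 3, the lag and the remaining 40% of transcript are more likely to weaken the effect than abolish it.

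Another possibility is developmental delay, which would not cancel if only the knockdown caused it. Younger or freshly moulted nymphs have paler, thinner cuticle and could resemble summer forms on a fixed sampling day. A modest delay could therefore bias the day 12–15 thickness and chitin measurements, which should be compared within the same instar. Creating a large false difference in form would require widespread arrest or misclassification, and following colour and external features through the third instar makes that unlikely.

The CcTRPM group should therefore have a clearly lower winter-form percentage than the EGFP group. Provided the cold treatment induces efficiently, most controls should become winter forms, while more knockdown nymphs remain pale summer forms, with thinner cuticle and less chitin on average. Some winter forms should persist. A drop of tens of percentage points is a reasonable rough expectation, but a 60% fall in transcript need not produce a 60% fall in winter forms.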